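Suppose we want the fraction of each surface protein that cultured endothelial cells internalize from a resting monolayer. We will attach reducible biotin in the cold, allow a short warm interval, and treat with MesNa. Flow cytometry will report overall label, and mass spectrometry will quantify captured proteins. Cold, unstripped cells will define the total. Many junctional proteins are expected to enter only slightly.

Set the starting label to one, after removing unlabeled background. A fraction f enters and is protected, leaving 1 − f outside. Stripping spares a fraction r of that outside label, so we observe:

S = f + r(1 − f)

Reading S as uptake therefore overcounts. The false share is r(1 − f)/S, which grows as f shrinks and reaches about half when f equals r.

In never-warmed, stripped cells, f is effectively zero, so they measure r. Then S − r = f(1 − r), which is nearly f for small residuals. We must measure r ourselves, because laboratories obtain different values, and cannot assume that every protein shares it.

We can also shrink r by binding free streptavidin to intact cells, washing extensively before lysis to spare internal biotin. That works in HeLa cells, although its durability through capture is unsettled. In our monolayers, we must verify that r falls while S − r holds.

We therefore mask unless the false share is negligible even for junctional proteins, and always subtract identically processed, never-warmed peptide areas before dividing by totals.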